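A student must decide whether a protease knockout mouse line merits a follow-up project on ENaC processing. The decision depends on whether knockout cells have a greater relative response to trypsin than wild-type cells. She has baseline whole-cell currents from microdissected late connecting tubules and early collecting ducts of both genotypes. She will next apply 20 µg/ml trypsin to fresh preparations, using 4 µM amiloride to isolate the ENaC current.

ENaC current in these segments climbs slowly by itself, while its response to trypsin usually peaks within 3–5 minutes and then subsides.

**1. Why could comparing final fold increases mislead her?**

Late readings lose real activation and accumulate spontaneous gain. If the genotypes drift differently, that alone could resemble a processing defect or hide one.

**2. What should she compare?**

She should cycle amiloride off and on every two minutes, with complete washout, and start trypsin at zero. Each cell's R is its amiloride-sensitive current at +3 minutes divided by that at −1 minute. From each treated R, she subtracts the mean R of mock-exchanged cells from the same genotype and segment. She then compares these corrected effects. As the timings come from only one laboratory, she should confirm the peak beforehand.

**3. What would justify the project?**

A larger corrected effect in knockouts would, provided their traces separate rapidly from controls and the absolute currents support it. Wild-type responses can be barely distinguishable from drift even when the assay works. Her measure is trypsin-activatable current, which does not give the fraction of incompletely cleaved channels.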